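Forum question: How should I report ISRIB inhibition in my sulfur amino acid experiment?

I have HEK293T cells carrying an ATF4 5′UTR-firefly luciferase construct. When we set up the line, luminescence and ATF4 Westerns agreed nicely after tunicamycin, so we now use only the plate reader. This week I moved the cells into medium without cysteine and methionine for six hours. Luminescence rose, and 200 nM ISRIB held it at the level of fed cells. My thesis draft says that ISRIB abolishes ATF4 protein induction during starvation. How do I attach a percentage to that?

Best answer: That percentage has to come from a blot of starved cells. Under cysteine/methionine starvation, ISRIB can hold the reporter at baseline while only partly lowering endogenous ATF4, so your tunicamycin validation does not carry over.

The cause is unsettled. Starvation induces the reporter weakly, leaving little room to see a residual response, and it may limit luciferase synthesis. The construct also misses ATF4's own transcription and protein turnover.

1. Set up fed and starved cells, each with vehicle or ISRIB. Add tunicamycin with and without ISRIB as your reference for a full block.
2. Collect luminescence and Western lysates at the same six-hour point, with replicates.
3. Look at the reporter's fold induction before normalizing. If it is small, a return to baseline is weak evidence of a complete block.
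4. For each readout, calculate inhibition as (S − I)/(S − U), where S is starved, I is starved plus ISRIB, and U is fed. Multiply by 100 for a percentage. Distrust the estimate if S − U is close to the replicate noise.
5. Report both values separately, and use the blot for your sentence about protein.

Expect the ISRIB band to lie between the fed and starved bands. If the tunicamycin response is blocked, your compound is active. Phosphorylated eIF2α should persist, because ISRIB acts downstream of it. To pursue the remaining ATF4, titrate ISRIB to look for a plateau, and measure ATF4 mRNA and protein decay. A luciferase without the upstream open reading frames can reveal general limits on synthesis.

The evidence for this mismatch is narrow in cell type and dose, and sampling time could contribute. There is no established size to borrow, so measure it in your line before choosing a verb for your thesis.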